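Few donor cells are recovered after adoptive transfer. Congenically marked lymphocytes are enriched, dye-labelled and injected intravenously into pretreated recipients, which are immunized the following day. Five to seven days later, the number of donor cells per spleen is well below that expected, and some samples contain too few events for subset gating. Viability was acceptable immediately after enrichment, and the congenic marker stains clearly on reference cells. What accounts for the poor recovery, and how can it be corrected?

My best bet is that fewer healthy cells reach the circulation than you think. Viability was checked before labelling, so dye toxicity, wash losses and injection failures would all have gone unnoticed. I'd consider these causes in order.

1. Labelling or handling may be damaging the cells. Try 1 to 2 µM CFSE or 2 to 5 µM CellTrace Violet, quench with serum-containing medium, and inject within an hour. Filter and recount just before loading, and culture an aliquot overnight to reveal delayed death.
2. Too few cells may be delivered. Warm the recipients, resuspend before each injection, and record any resistance or tail blebs. Only around 10% of transferred cells typically engraft, so check your expectation too.
3. The cells may be rejected, or the pretreatment may be working against you. Check substrain, backcrossing and foreign reporters, and avoid putting male cells into females. Residual depleting antibody or cytotoxic drug can kill donor cells and calls for a longer washout or another regimen.
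4. The cells may engraft but fail to expand in the spleen. Confirm the antigen and adjuvant, and collect draining nodes after subcutaneous immunization.
5. Responding cells may be missed in analysis. Widen the scatter gate to include blasts, and gate on the congenic marker, since divided cells lose the dye.

To separate these, transfer labelled or unlabelled cells and harvest two or three mice per group on days 1 and 6, adding unimmunized recipients on day 6. Poor recovery of labelled cells alone implicates the dye. Low day 1 recovery of both points to handling, injection or residual pretreatment. Good seeding followed by disappearance suggests rejection or poor survival, while persistent, undivided cells suggest failed priming.

If recovery remains low, transfer more cells, typically up to a million transgenic or five to ten million polyclonal cells. Where precursor frequency must stay low, magnetically enrich donor cells from the whole spleen, add counting beads, and aim for at least 100 events in your smallest subset.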